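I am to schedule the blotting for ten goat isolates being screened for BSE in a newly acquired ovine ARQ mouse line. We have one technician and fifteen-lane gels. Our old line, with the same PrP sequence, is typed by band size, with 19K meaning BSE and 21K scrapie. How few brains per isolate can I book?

Any saving depends on one marker keeping its meaning in unfamiliar surroundings, where other things may display it. The stain combination for ovarian granulosa cells, for instance, also picks out a different cell type in sex-reversing mouse gonads.

My bands might likewise mislabel isolates. Some scrapie gives 19K, and reference goat BSE can give 21K in one ARQ line despite uniform 19K in another of identical sequence. I can only suspect this of our line, but sparse sampling could clear real BSE.

I will book a lane for every positive brain, including BSE and scrapie references to test the line. I will also schedule VRQ and bovine PrP groups, and flag isolates that transmit less efficiently in VRQ mice than in both others.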